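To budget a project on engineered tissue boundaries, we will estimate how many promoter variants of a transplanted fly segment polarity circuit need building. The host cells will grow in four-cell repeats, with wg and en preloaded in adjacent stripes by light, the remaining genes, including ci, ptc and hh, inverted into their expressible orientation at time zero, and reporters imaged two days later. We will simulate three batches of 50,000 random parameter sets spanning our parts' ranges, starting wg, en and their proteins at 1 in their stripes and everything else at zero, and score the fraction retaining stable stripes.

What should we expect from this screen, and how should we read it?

I would expect most parameter sets to lose the pattern, with successes perhaps around a percent or below, though that guess depends heavily on your parts' ranges.

The zeros in the starting state deserve the closest look. Wg reaches neighbours on both sides of its stripe before any Ci repressor exists, so en can switch on in the wrong cell. Then, as Ci appears ahead of the Ptc that promotes its cleavage, it can linger as an activator and broaden wg. Meanwhile, the preloaded products may decay before Hh signalling arrives to support them. Some sets that could maintain an established pattern will therefore never reach it.

That would make the screen unfairly pessimistic if your cells began with Ci and Ptc already present. But those genes only become expressible at time zero, so the cells face the same awkward start. Seeding the simulation with them would credit variants that could fail in the dish. The four-cell repeat and the light-written stripes likewise give the model's prepattern a physical counterpart.

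Sampling noise is not much of a threat. A success rate of 0.5% would give about 250 hits per batch, varying by roughly 16. Agreement among batches will show only numerical precision, however, since real promoters come in discrete strengths and variants share the same proteins and host. Stable stripes are also a somewhat different endpoint from reporters at two days, when a decaying pattern might still be visible, but stability is the appropriate target for a tissue boundary.

Run the screen as specified. Read the passing fraction, p, as the modelled chance that a randomly chosen variant survives your start-up and holds its stripes. To the extent that builds resemble independent draws from those ranges, budget about 1/p variants per success, or 3/p for a 95% chance of at least one. A low fraction would be a cost to plan for.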